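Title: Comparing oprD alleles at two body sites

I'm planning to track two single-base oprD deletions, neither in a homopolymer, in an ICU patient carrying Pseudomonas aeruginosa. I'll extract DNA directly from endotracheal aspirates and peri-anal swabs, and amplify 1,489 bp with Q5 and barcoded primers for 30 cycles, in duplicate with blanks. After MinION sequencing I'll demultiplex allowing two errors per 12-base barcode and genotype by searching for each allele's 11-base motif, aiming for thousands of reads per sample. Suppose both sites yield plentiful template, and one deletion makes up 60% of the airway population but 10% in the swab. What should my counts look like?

Your counts compare sequences that differ by a single base, so the question is whether anything else makes one easier to recover. PCR has little to discriminate on, because the alleles share primer sites and have virtually identical length and composition. With plentiful template, random early sampling should also be small, even though the swab contains different background DNA.

Nanopore error cancels less neatly. An exact 11-base search discards some reads, and different motifs can be lost at different rates. However, even a 20% shortfall in recovering your deletion would only turn 60% into about 55%, and 10% into about 8%. The same bias would apply at both sites, so it could not erase the contrast. Miscalls that create the deletion motif would add a background, but outside homopolymers I would roughly expect a percent or so at most.

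Allowing two barcode errors could move some reads between samples. Raising 10% to 15% would require a tenth of the swab reads to come from the airway, which is implausible with well-separated barcodes.

You should see the deletion in about 60% of informative airway reads and 10% of informative swab reads, give or take a few percentage points. For 2,000 reads scored at that position, that is roughly 1,200 against 800 without it in the aspirate, and 200 against 1,800 in the swab. Search both orientations, and use reads matching either the deleted or intact motif at that position as the denominator.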